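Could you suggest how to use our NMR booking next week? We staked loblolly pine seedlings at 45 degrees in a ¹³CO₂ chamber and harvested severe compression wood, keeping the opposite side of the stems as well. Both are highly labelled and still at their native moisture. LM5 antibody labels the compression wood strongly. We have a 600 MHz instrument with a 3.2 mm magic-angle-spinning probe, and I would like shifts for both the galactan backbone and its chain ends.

Pack both woods, because the opposite side will be your galactan-poor reference. Despite its native moisture, your compression wood holds galactan that is rather rigid and disordered. Selecting for mobile polymers won't isolate it, and INADEQUATE with either kind of polarisation will leave the assignment incomplete.

Spend the booking on two identical CP-PDSD (cross-polarisation proton-driven spin diffusion) spectra. Spin at 12 kHz, with a 1 ms ramped contact, a 2 s recycle delay and 30 ms mixing. Keep the mixing short, since 400 ms would draw in neighbouring polymers.

Process them alike and slice both at the galactose C4 positions: 78.5 ppm for the backbone and 69.5 ppm for the ends. Scale each opposite-wood slice by the factor that matches cellulose at 89 ppm, and subtract it from its compression-wood counterpart. Accept peaks whose positions survive changes to that factor.

Look for a whole residue each time. The backbone should have broad signals near 105, 72–76 and 62 ppm. Report shifts only, as the reference contains some galactan too.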